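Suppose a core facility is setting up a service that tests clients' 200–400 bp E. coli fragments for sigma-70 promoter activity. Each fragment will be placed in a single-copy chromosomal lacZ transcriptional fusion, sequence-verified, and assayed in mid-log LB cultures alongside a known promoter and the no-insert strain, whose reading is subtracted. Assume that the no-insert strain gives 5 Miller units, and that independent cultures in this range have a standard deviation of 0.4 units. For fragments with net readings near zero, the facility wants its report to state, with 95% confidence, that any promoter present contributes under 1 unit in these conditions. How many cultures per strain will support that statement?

With n cultures per strain, the net reading has a standard error of 0.4 times the square root of 2/n. Four cultures give 0.28 units and a one-sided 95% margin of about 0.47, so any net reading below roughly 0.5 would exclude a difference of 1 unit. But to turn that into a limit on promoter activity, I have to assume that the 5 units of background persist unchanged when a fragment is inserted.

That would hold if the background came from substrate hydrolysis or light scattering. However, a properly blanked strain lacking lacZ usually reads well below 5 units, so I suspect much of this is real expression, including transcription entering from upstream. An insert sits directly in its path. A few hundred bases of E. coli DNA can contain an intrinsic terminator, allow Rho-dependent termination when untranslated, or alter the transcript's stability. Intergenic fragments, which clients are especially likely to submit, often carry one gene's terminator just ahead of the next gene's promoter.

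Suppose such a fragment cuts the background from 5 units to 2 and supplies 3 units from its own promoter. Its net reading is zero, although the promoter contributes three times the stated limit. Even a 20% fall in background hides a full unit.

Sequence verification establishes what was inserted without establishing its effect on readthrough. The known promoter shows only that the reporter responds. Nothing stated identifies the source of the background, and further replication would just measure the same ambiguous difference more precisely. Without that knowledge, I can bound the promoter's contribution only by the total signal, a little over 5 units.

No number of cultures supports the proposed statement, because the risk of a masked promoter is systematic. I would use four per strain and, where the confidence limit allows, report that the fragment raises reporter activity by less than 1 unit over the no-insert control, noting that this does not exclude a weak promoter.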